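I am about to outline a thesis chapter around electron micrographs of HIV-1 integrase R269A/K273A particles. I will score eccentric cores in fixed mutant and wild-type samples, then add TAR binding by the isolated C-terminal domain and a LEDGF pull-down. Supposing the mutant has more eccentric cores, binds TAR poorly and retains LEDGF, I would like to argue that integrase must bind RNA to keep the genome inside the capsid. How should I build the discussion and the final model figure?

Build them around the fact that this mutant loses at least two interactions. TAR and the host protein INI1/SMARCB1 rely on an overlapping part of the C-terminal domain and compete for integrase. R269A/K273A impairs both about equally in the isolated domain, and the full-length mutant also loses INI1 binding in cells. Your micrographs cannot tell you which loss displaced the genome. Nor can the LEDGF result, since W235E binds LEDGF well with almost no INI1 binding left.

First, add an INI1 pull-down. Use equal amounts of full-length R269A/K273A, wild type, W235F and W235E, in triplicate and at subsaturating input. W235F should bind and W235E should fail. Expect your mutant to be impaired.

Second, if you want both losses in one figure, run parallel Alpha proximity assays on the isolated domain. Choose INI1 residues 183–304, as the 183–265 fragment binds poorly. Keep NaCl at 100 mM, because 500 mM weakens TAR binding while leaving INI1 binding intact. Caption this as a result for the domain and TAR, since the balance with genomic RNA in GagPol or virions might be different.

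Third, if time allows, look for a substitution that removes RNA binding but leaves INI1 binding near wild type. You could come up empty, so don't let your submission date depend on it. Any candidate that passes the pull-down needs a virion immunoblot to confirm INI1 incorporation. Borrowing R228A or W235E will not help, because their malformed virions lack detectable INI1.

Finally, separate what your images show from any independent evidence you cite for RNA. If the scoring goes as you suppose, conclude that the region containing R269 and K273 is needed for normal core morphology. Title the chapter accordingly, and draw the model with two dashed arrows to the eccentric core, one through RNA and one through INI1.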